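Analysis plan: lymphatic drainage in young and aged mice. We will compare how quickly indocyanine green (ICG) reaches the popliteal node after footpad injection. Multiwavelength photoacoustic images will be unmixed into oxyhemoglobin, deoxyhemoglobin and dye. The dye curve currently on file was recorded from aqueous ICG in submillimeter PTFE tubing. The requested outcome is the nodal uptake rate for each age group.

The dye reference will be validated before any uptake is fitted, because a wrong curve misallocates signal between ICG and hemoglobin. In PTFE, aqueous ICG sticks to the wall and seems to aggregate, giving more equal bands and a redshift of around 20 nm. Evidence for that size is narrow, so we will not simply slide the curve back.

1. We will rescan the preparation alongside water and absorbance-matched copper and nickel sulfate, using identical tubes and comparable lighting.
2. We will examine cross-sections first. A ring confined to ICG indicates adsorption. Rings in every absorber implicate detection or reconstruction.
3. Background-subtracted means covering both lumen and wall will be multiplied, at each wavelength, by copper's cuvette absorbance divided by copper's signal.
4. Calibrated nickel must reproduce its cuvette spectrum. If it does, while ICG is ringed and shifted, the filed curve will be retired.

We will then test ICG in a serum-like medium, accepting it only with a filled cross-section and agreement with that solution's own cuvette spectrum. An 800 nm peak is insufficient, since both albumin binding and wall adsorption produce one. Unmixing will begin once a reference passes.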